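Export-motif mutations are designed to reveal how a secretory protein leaves the endoplasmic reticulum. In cell-free translation, however, acidic replacements can also block sugar addition at an intact neighbouring site, possibly by making it harder to recognise. Any defect then has two candidate causes.

Replacing tyrosines in a bacterial kinase's tail is intended only to prevent phosphorylation. It probably also separates subunits, and can reverse the apparent effect of phosphorylation on polysaccharide output. Neither alteration is as selective as its purpose.

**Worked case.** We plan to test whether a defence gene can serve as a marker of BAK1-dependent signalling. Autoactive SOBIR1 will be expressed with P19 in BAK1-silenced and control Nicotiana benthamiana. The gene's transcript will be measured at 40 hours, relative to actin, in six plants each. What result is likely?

Knockdown is less selective still, since whatever depends on a protein's presence suffers with it. Like the sugar and the subunit contact, receptor accumulation is an unintended loss. A SOBIR1-induced transcript will probably fall, and could be labelled a BAK1 marker merely because less receptor is driving it.

Silencing BAK1 lowers SOBIR1 abundance, the reverse of inactivating SOBIR1's kinase. The marker should therefore also be tested in unsilenced plants, comparing wild-type BAK1 with untagged dominant-negative D416N and C408Y. Match receptor levels, and divide the immunoprecipitated receptor's Pro-Q Diamond signal by its Sypro Ruby signal. Accept the marker if it falls along with this phosphorylation per unit of receptor.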